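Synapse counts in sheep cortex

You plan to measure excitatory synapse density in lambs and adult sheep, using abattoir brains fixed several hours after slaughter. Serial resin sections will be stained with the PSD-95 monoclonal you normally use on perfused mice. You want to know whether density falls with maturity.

Check the antibody first, since failed labeling mimics synapse loss. Clone K28/43 fails in human autopsy cortex while some siblings work. Stain sheep and known-good mouse sections together with your clone, an independent PSD-95 antibody and anti-synapsin. If only yours fails, screen its siblings on the sheep sections.

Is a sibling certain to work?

No. The human failure is unexplained, and neither failure nor rescue is established in sheep. If both antibodies fail, examine preservation and processing. If they agree beside synapsin in both tissues, keep your clone.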